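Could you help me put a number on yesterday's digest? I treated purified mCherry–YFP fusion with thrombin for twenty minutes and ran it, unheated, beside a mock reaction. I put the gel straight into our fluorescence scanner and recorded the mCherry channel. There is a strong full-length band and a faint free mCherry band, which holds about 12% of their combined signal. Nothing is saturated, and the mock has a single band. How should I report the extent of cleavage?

Your bands arise because mCherry stays folded and fluorescent in unheated samples, while the gel separates the cut and uncut molecules. Each molecule in either band carries one mCherry, so fluorescence tracks the amount present.

A faint product would need more scrutiny on an anti-mCherry Western blot. After transfer and antibody detection, free mCherry can be greatly under-represented relative to the fusion, and the ratio needs calibration or independent confirmation. You scanned the gel itself, so neither step took place, and the ordinary calculation applies.

1. Draw a box around each whole band and subtract the local background.

2. Check the product position in the mock lane to confirm that there is no starting signal to account for.

3. Divide the free mCherry signal by the sum of the free and full-length signals.

4. Repeat with independent digests to estimate the variation.

For this reaction, report about 12% cleavage after twenty minutes, measured by in-gel mCherry fluorescence. Most of your fusion is still intact.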